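Pass plasma repeatedly over beads bearing gp120, a single subunit of HIV's envelope, and antibodies against one of its sugar sites often stay in the liquid. You might then assign them to another site. Possibly they prefer the three-part envelope, or the manufactured subunit carries different sugars. Either way, a piece can contain the right address and still be a poor copy of the original.

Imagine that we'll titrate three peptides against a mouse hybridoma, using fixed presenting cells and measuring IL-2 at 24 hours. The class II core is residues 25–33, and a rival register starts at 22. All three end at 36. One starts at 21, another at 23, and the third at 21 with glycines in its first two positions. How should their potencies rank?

Two of these keep the target while altering what adjoins it. Whenever adjoining parts add contacts or maintain shape, that simplification makes recognition look weaker. Think of our shortest peptide as the isolated subunit. You may have ranked it first because it escapes the rival register, but it could come last, and using it alone would undersell the epitope.

The analogy can't tell us how far the useful flank extends. That is a particular finding, resting mainly on one epitope: native residues at P-4 and P-3, our 21 and 22, can matter severalfold, probably by stabilising MHC binding. If ours behaves similarly, expect the native peptide first, the glycine version next, and the shortest needing roughly seven times the dose, with a lower plateau. So start at 21 by default, rival and all. Run the parent alongside, and cut further only if both EC50 and maximum survive repeated comparisons.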